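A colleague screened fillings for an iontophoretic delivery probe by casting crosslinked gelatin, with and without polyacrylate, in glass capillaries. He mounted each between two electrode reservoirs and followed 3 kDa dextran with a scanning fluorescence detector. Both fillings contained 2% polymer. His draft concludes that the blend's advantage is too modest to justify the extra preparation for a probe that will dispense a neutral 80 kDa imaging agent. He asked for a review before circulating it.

Repeat the screen with a tracer near 80 kDa before rejecting the blend. Using a capillary does not remove the gel's ability to discriminate by size. In gelatin this dilute, a large dextran may lose about half the mobility of a small one, whereas with polyacrylate it may gain about half. The advantage that matters could thus be around three times what the draft assumes.

Use 3, 10 and roughly 80 kDa dextrans in the probe's working solution, with at least three capillaries for each filling and size. Measure resistance R across the gel length L, and convert current I to field with E = IR/L. Scan for equal times with and without current, then compute μ = (v_on − v_off)/E. Tabulate the ratio between fillings at each size, and decide using the largest.

Should the big dextran outrun the small one, verify its neutrality. Exclusion from narrow, slow pores could produce that ordering, though this explanation is unproven. Not every laboratory sees the same trends, so let the repeat settle the matter for these fillings.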